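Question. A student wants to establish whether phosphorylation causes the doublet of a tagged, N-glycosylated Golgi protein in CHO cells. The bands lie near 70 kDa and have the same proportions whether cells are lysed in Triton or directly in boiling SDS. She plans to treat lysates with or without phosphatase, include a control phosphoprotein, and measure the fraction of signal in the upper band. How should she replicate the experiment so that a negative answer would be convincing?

Model answer. Breakdown during extraction is the usual worry with a doublet, but the identical pattern after lysis in boiling SDS makes that unlikely.

More important is that every repeat would look for one modification in the presence of another. Replication reduces random error, whereas interference from something built into the molecule recurs each time. A large substituent may blur a small mobility difference or obstruct access to its source, and either would give a highly reproducible absence of effect.

All her samples will retain their N-glycans. She could thus obtain an unchanged upper-band fraction with narrow error bars, see the control shift on every blot, and still reject phosphorylation wrongly.

No number of repeats repairs this design, because phosphatase can fail to merge a glycoprotein's bands, as can PNGase F, when the two together succeed. The frequency and cause of this false negative are unknown, so she must test for it directly.

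A reasonable plan is three independent lysates, each split into mock, phosphatase-only, PNGase F-only and double digests. All receive the same denaturation, nonionic detergent and incubations, with glycan removal preceding phosphatase. Within each lysate, she should compare the gap and the upper-band fraction between PNGase F alone and both enzymes, checking total signal too. A pair that consistently survives complete double digestion would favour other explanations, though resistant phosphate would remain possible.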